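A medical wipe soaked in salmon mucus gives back the antibody IgM but loses some of the immune protein C5. Gauze does the reverse. The fibres probably bind the missing proteins, which suggests that anything chosen simply to hold a liquid may also grip what is dissolved in it.

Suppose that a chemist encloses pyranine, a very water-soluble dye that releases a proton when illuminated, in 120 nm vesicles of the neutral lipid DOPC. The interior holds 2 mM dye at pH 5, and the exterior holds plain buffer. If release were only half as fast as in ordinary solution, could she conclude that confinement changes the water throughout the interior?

Her holder, too, offers a vast area for fleeting attractions to accumulate. The membrane corresponds to the wipe and the dye to C5, except that any clinging dye stays in view and contributes to the reading. In similar vesicles of the related lipid POPC, the rate is about 5 per nanosecond instead of 9, probably because dye interacts with the wall. DOPC may well do likewise, making normal water seem unusual.

She should compare free dye with vesicles before and immediately after gel filtration, at matched buffer and pH. Only the filtered sample should be markedly slower, because outside dye swamps the effect. She should then vary loading and salt, and measure fluorescence anisotropy, which should reveal hindered tumbling if dye associates with lipid. Even that would not make it a reporter of surface proton transfer, a job requiring a lipid-tethered probe.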